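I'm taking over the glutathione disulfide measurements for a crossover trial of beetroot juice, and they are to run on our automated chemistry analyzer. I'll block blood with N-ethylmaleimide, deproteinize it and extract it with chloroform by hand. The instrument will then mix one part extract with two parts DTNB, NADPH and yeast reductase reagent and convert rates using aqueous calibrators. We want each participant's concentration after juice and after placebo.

Automation won't change the chemistry in a reaction that is one-third extract. With neutralized standards, dichloromethane extraction roughly halves the yeast enzyme's cycling rate, and chloroform and ethyl acetate do worse. I should expect low readings against untouched calibrators. Octanol keeps almost the whole rate. I suspect dissolved solvent causes the loss, though that is unproven and the fix doesn't depend on it.

I'll use trichloroacetic acid, extract three times with five volumes of octanol, and neutralize. The calibrators will go through all of that too before I load the analyzer.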